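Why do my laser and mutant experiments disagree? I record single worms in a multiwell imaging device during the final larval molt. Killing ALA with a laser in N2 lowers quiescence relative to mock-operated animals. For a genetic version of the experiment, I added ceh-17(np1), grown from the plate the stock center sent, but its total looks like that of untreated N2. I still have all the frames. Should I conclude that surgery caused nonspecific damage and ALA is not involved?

The mutant result does not justify that conclusion. Your laser experiment compares animals of one background, while your genetic experiment compares two whole strains. The distributed ceh-17(np1) strain has an additional nonsense mutation on the X chromosome, fln-2(ot611). Its overall quiescence is roughly normal, but outcrossing uncovers a deficit. Filling more wells with the same stock will preserve the disagreement.

The essential repair is genetic. Test for ot611 by PCR or sequencing in every line, remembering your N2 and the males for the cross. Backcross the mutant to verified wild type, and confirm that the resulting line is homozygous for np1 and wild type at fln-2. Distribute that line, the uncrossed stock and N2 across the same devices.

Capture frames two seconds apart and subtract neighboring frames. A workable definition of quiescence is change under 1% of body size. Check it with paralyzed worms and awake larvae in your wells, because confinement can itself cause sleep. Count still periods longer than six seconds as sleep bouts and the remaining periods as motion bouts. Calculate quiescent frames over total frames for each ten minutes, and tabulate bout lengths, transitions, lethargus duration and activity outside lethargus. The outcrossed line should sleep in shorter bouts and move in longer ones, with no change in lethargus duration.

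Your saved frames allow one check today. Plot sleep bout length against the preceding motion bout length, and test for an interaction with genotype while allowing for repeated measurements of each animal. The positive relationship seen in wild type is impaired in ceh-17 mutants both before and after outcrossing.

Crossing removes many variants, so blaming fln-2 specifically would require adding it back alone. Keep your ablation data as well. Because SIA neurons also express ceh-17, the cell-specific experiment is what connects the phenotype to ALA.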